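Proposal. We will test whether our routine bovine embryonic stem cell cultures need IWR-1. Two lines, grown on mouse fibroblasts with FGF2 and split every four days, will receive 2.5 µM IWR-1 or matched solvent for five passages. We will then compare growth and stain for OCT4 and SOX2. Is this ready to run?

Review. One might fear that leftover marker protein will conceal a change, but five passages allow ample dilution. A subtler issue is that an omission test can acquit an ingredient by leaving out whatever makes it useful. A mutation that improves a calcium sensor, for example, can seem nearly worthless in buffer lacking the magnesium found in cells. IWR-1 can similarly look dispensable on vitronectin with FGF2 and Activin A, probably because removing feeders removes the WNT it counters.

For that to mislead you, the test would have to lack something present in routine use. Yours keeps the fibroblasts.

Run it as written. Expect both markers to disappear within four to five passages without IWR-1. Findings on this requirement vary between laboratories, and your two arms will check it directly.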